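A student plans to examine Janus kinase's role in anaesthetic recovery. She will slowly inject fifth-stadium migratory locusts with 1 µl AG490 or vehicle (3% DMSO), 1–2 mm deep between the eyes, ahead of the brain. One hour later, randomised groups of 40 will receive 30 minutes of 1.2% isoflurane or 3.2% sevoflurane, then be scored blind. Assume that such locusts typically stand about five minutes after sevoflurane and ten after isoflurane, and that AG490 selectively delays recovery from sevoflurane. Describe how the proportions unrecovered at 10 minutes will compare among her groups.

At 10 minutes, few of the vehicle-injected sevoflurane locusts will remain unrecovered, while the proportion will be higher in the AG490 sevoflurane group. Roughly half will remain unrecovered in both isoflurane groups, with little difference between AG490 and vehicle.

Ten minutes is about twice the usual recovery time after sevoflurane, so most controls will already be standing. AG490 shifts those recovery times later, leaving more animals down at the cut-off. Whether that group reaches or exceeds the isoflurane proportion depends on the size of the delay, which is not given. After isoflurane, 10 minutes falls near the middle of the recovery distribution, and AG490 does not shift it.

Could the head injection itself blur the difference between anaesthetics? It would have to cause a large, lasting impairment. This injection is slow, is placed ahead of the brain, contains only 0.03 µl of DMSO, and is followed by an hour's rest. Every group also receives it, so any small effect is shared and should leave the expected pattern intact.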